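Single-subunit phage RNA polymerases mined from genomes do not all work best under the conditions used for the standard T7 enzyme. In transcription assays read by the fluorescence of a short RNA aptamer, some relatives of T7 and SP6 peak near pH 6.5, giving roughly two to six times their signal at the standard pH 7.5. Most of that gain is gone by pH 7. A screen run only in T7 buffer therefore understates their signal, and even a titration down to neutrality misses the peak. The enzymes may be adapted to mildly acidic habitats, although buffer identity or pH effects on the reporter could account for part of the gain.

1. Give each candidate a promoter it recognises, since promoter choice can matter as much as pH. Where its genome contains promoter-like motifs, their consensus and a few variants are a workable start.

2. Assay candidates at pH 6.5 as well as 7.5 before ranking or discarding them. A workable assay transcribes a 240-nucleotide Broccoli aptamer for 4 hours at 37 °C with 10 µM of its dye, DFHBI-1T. Include T7 as a reference, and use a buffer that holds the intended pH, since Tris buffers poorly below 7.

3. Test pH 6.5 itself, because whole-unit steps can skip the peak. At pH 6, an enzyme may keep most of its peak signal or lose most of it, so low readings at 6 and 7 do not rule out a peak between them. To map the curve, half-unit steps from pH 6 to 9 work.

Before committing to an enzyme for production, check whether the gain carries over to your product. Transcribe your intended template side by side at measured pH 6.5 and 7.5 in one buffer that spans both, with Bis-Tris propane as a starting point to adjust. Compare full-length RNA from equal reaction volumes on a denaturing gel.

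Lowering the pH only partly closes the fluorescence gap with T7. Even at pH 6.5, these enzymes yield less on mRNA-length templates than T7 does at 7.5, and a strong aptamer signal can coexist with long transcripts that are mostly not intact. It isn't established how common acidic optima are, or whether the lower pH raises RNA mass, changes rankings or rescues candidates that are inactive at 7.5.

If your process requires a fixed pH, ranking at that pH alone is fine. Otherwise, screen at both 6.5 and 7.5 by default and shortlist each candidate on its better signal. Where long-RNA yield is the priority, keep T7 until a candidate matches its full-length yield.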